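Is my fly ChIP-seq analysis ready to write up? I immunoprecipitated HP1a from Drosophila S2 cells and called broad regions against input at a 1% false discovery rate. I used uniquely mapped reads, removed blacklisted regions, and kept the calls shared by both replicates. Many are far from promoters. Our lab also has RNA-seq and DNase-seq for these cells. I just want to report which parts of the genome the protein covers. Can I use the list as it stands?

Yes. An extra step is needed when the protein occupies accessible DNA, as many transcription factors do. In that case, significant peaks outside DNase-sensitive regions often fail validation and should be set aside. Your protein is HP1a, however, which binds methylated H3K9 and is a core component of heterochromatin. Signal in closed chromatin is expected, and demanding DNase overlap would throw away much of its real territory. Report your reproducible domains as planned, and mention that unique mapping leaves highly repetitive sequence underrepresented.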